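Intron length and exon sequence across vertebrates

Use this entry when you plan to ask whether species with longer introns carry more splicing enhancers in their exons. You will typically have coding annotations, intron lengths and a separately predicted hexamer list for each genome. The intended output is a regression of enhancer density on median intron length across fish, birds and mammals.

1. Count A and C in shared and species-specific motifs, to reveal unusual subsets.
2. Correlate amino acid usage with distance from exon boundaries, to get a motif-free reference.
3. Where trends exist, rank-correlate them with each list's codon overrepresentation, expecting a clearly negative value. A list can contradict its own exons and might distort your slope.
4. If any list disagrees or goes unchecked, also scan every genome with one common set, trying the human list first. Retain the native scans, which could hold real differences.
5. Fit both regressions using matches per hexamer window. Report both, and treat a relationship that changes with the list as unresolved.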